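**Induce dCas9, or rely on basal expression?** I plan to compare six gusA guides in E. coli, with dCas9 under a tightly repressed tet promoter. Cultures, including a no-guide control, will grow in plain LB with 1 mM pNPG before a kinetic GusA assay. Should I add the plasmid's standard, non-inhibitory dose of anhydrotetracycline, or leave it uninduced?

**Best answer:** With an inducer going into every culture, it's fair to ask whether it lowers the readout by itself. If so, the control sinks toward the knockdowns and their differences disappear. That's why people using pBAD against gusA should begin uninduced. The usual 0.2% arabinose depresses GusA, probably by catabolite repression, while leaked dCas9 can be plenty.

That trouble comes from feeding cells a sugar while measuring a gene for using another carbon source. Your inducer is a trace ligand for TetR, and supplies no sugar at all. A tight promoter also gives you little leak to rely on.

Add the standard anhydrotetracycline dose to all cultures, and divide control activity by each guide's activity.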